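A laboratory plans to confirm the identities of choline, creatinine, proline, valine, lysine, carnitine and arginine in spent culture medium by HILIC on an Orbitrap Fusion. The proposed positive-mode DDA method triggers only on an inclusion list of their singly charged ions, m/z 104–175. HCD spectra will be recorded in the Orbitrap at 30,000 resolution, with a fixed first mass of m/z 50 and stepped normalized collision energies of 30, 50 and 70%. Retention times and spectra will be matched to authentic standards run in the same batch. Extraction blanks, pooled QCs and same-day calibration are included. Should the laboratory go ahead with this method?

These precursors are small, so the likeliest way to obtain clean blanks and stable QCs yet fail to confirm an identity would be to miss the informative fragments. A first mass of m/z 50 is low enough for this set. Choline gives ions at 60 and 58, proline at 70, valine at 72 and 55, lysine at 84 and 130, carnitine at 60, 85 and 103, and arginine at 60, 70 and 116. Creatinine's strong fragment at 44 falls below the range, but its fragment at 86 remains available. Proline and creatinine will have sparse spectra, which are adequate when combined with accurate precursor mass and retention matched to a standard.

Isomers are the next concern, because resolution cannot separate them. Betaine shares valine's formula and may be present in spent medium, but it fragments mainly to 58 and 59, so it would not pass a comparison with authentic valine. Glutamine and lysine share a nominal mass but differ by about 0.036 Da, which is easily resolved. Choline is similarly distinct from protonated aminobutyric acids.

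DDA can overlook targets when abundant background ions take up the available scans, but triggering only on seven listed masses removes most of that competition. Singly charged ions are the appropriate targets, including the permanent cation of choline. The stepped energies cover both easily fragmented amino acids and more resistant ions such as creatinine, and any surviving precursor will also appear in the standards acquired under the same settings.

Salts in the medium may suppress ionization or shift HILIC retention somewhat. Suppression matters chiefly for quantification, which is not the aim, and a modest shift would be apparent against the same-batch standards while leaving the mass and fragment evidence intact. Blanks address contamination, and same-day calibration supports the mass assignments.

The laboratory should run the method as written.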